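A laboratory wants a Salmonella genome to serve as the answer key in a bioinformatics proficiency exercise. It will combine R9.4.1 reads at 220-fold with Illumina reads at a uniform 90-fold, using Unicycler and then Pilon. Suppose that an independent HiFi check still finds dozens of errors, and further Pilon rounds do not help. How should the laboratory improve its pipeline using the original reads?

Model answer: Insufficient Illumina data is the obvious suspect, but uniform 90-fold coverage is ample. More telling is that every attempt at repair draws on one type of observation. Whatever is ambiguous in that type stays ambiguous however often it is consulted. A second type with different weaknesses can break the deadlock, and the first can then tidy up after it.

The ambiguity here probably comes from repeats longer than the Illumina fragments, which nanopore reads can cross. Left uncorrected, the key would penalise participants who got those bases right.

The laboratory should apply medaka once to the Unicycler assembly, with the model corresponding to its basecaller, and accept a temporary rise to some two thousand errors. It must also change the finishing tool. This part cannot be deduced from the general argument: Pilon happens to clear up too little, and ends worse with medaka than without. NextPolish does clear the new errors, leaving about six where by itself it would leave several dozen. The revised order is therefore Unicycler, one medaka round and four NextPolish rounds, with the HiFi check repeated on the final output.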